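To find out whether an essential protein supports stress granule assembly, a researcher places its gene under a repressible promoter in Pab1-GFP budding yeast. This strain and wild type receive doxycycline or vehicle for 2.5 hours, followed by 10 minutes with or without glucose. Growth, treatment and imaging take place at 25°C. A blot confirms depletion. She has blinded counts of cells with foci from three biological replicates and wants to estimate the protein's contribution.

Each starved count combines background foci with induced ones, so induction is I = starved percentage − fed percentage. Pretreatment can lower I either by removing the protein or through its own effects. An hour at 37°C can do the latter, which is why temperature-sensitive alleles call for brief shifts. These cells stayed at 25°C, however, and this doxycycline treatment permits granule formation, so the full incubation stands. Calculate D = I(vehicle) − I(doxycycline) for each strain. The protein's contribution is then D(repressible strain) − D(wild type), tested as an ordinary strain-by-treatment interaction.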